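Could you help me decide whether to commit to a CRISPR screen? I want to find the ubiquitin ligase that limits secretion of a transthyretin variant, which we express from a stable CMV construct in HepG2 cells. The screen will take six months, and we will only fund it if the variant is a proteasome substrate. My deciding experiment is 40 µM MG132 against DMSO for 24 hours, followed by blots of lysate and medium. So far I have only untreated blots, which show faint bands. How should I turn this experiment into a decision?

Do not let that blot decide alone, because it could make you abandon a real substrate. Long, high-dose MG132 can lower a transgene's mRNA even under CMV, and the protein can then fall severalfold in both cells and medium.

At steady state, cellular protein is roughly P = t × m / (d + s), where m is mRNA abundance and t, d and s are the rate constants for translation, degradation and secretion. When secretion dominates, blocking degradation gains little, and losing mRNA easily outweighs it.

1. Pilot 1–10 µM for 2–8 hours against matched DMSO. Choose the mildest treatment that accumulates polyubiquitin while preserving viability and transgene mRNA. Concentrate the medium before considering longer exposure.
2. Measure transgene mRNA in every condition you blot. This matters most. Use DNase and controls without reverse transcriptase, since construct DNA also amplifies. Confirm stable reference genes at equal RNA input, and calculate 2^(−ΔΔCt), where ΔΔCt is the treated minus the vehicle value of transgene Ct minus reference Ct.
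3. Quantify the variant in lysate, medium and insoluble pellet to separate loss from redistribution.
4. Compare the fold changes. More protein with steady mRNA is encouraging. If both fall, the question remains open, so measure turnover with a short chase, counting secreted protein too.
5. Express an unrelated reporter from the same vector. If its mRNA also falls, suspect a promoter-level or global effect. Do not blame NF-κB without examining IκBα and nuclear p65.
6. Repeat with epoxomicin, which is more selective.

Fund the screen if both inhibitors slow loss of the variant in viable cells. The evidence for the reversal is narrow, its mechanism is unknown and toxicity has not been excluded. MG132 even raises CMV expression in some systems, so treat these steps as precautions and let your own RNA measurements show the direction.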